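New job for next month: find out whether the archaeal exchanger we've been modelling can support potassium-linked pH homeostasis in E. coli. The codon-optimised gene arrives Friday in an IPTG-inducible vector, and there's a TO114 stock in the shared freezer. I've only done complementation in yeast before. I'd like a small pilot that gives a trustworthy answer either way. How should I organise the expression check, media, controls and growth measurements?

First find conditions where empty vector fails and a positive control, such as E. coli chaA, rescues. Start at pH 8.0 without added KCl. Added potassium helps the host itself tolerate alkali, and compensating with pH 8.5 can stop real positives. Include a sodium-only antiporter to check for rescue through contaminating sodium.

Maintain sodium-sensitive TO114 in LBK (10 g tryptone, 5 g yeast extract and 6.5 g KCl per litre). Check your vector's marker, since TO114 already resists kanamycin, erythromycin and chloramphenicol.

Try 0, 0.01, 0.1 and 0.5 mM IPTG at 30 °C, blot unboiled membrane samples for your tag, and choose the lowest dose giving a clear band.

Preculture three transformants per construct at pH 7 without the KCl, then test in that broth with 100 mM HEPES, adjusted with Tris to pH 7 and 8. Start at OD600 0.02, record curves for at least 24 hours and check final pH. Everything should grow at pH 7. Trace cations vary between batches, so if the controls don't separate, try small steps from pH 7.5 to 8.5. If your gene fails, retest in LBK, with and without 0.4 M extra KCl, in case its affinity is low.

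Confirm rescue by retransformation. Either way, test everted vesicles, since growth alone neither proves nor excludes K+/H+ exchange.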